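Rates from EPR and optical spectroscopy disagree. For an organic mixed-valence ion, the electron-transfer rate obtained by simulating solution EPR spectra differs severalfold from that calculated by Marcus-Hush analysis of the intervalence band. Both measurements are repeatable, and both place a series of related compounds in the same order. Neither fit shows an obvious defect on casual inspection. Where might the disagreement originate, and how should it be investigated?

A severalfold difference with the same ordering is normal, and most likely reflects the assumptions in the optical calculation. At room temperature, just 3 kJ/mol in the barrier changes the rate about threefold. I would check these in order:

1. The transfer distance is often shorter than the geometric one, so the Hush coupling is underestimated. Recalculate with a computed diabatic distance, and check the extinction coefficient for incomplete conversion or disproportionation.
2. The rate expression may be unsuitable. Compare adiabatic and nonadiabatic prefactors, and allow for solvent relaxation and high-frequency vibrations.
3. The band may overlap other transitions, distorting the reorganisation energy. Compare its width with the Hush prediction and refit.
4. Conditions may differ, especially ion pairing when only one sample contains electrolyte. Measure the same solution both ways at the same temperature.
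5. The EPR rate may be biased by unresolved couplings or intermolecular exchange. Hopping averages the small couplings too, so treating them as fixed width may inflate the rate even when the fit looks good. Include them explicitly, from ENDOR if needed, refit the monomer's residual width, and see whether the rate moves. Also dilute the sample, and check that both methods use the one-way rate, since conventions can differ twofold.

The most informative test is to plot the logarithm of the rate ratio against 1/T. A constant offset suggests a prefactor or convention, a slope implicates the barrier, and curvature at the extremes suggests EPR is losing sensitivity.

If the gap persists, report both, using EPR for absolute rates within its sensitive window and the optical analysis for trends.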